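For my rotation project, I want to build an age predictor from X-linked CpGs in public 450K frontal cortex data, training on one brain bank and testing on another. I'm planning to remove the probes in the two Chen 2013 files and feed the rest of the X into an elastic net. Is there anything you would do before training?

Yes, update the polymorphic-probe file. Chen's lists no X probes, so your predictor could learn from readings that reflect donors' genotypes. You can see the gap by merging the file with the 450K manifest and counting rows per chromosome.

Choose an annotation built on a recent SNP reference, such as Zhou 2017, and run the same count. Look for approximately 150–180 X probes at minor allele frequencies over 1%. Once that checks out, exclude them from both brain banks, along with Chen's cross-reactive probes, and train on what remains.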